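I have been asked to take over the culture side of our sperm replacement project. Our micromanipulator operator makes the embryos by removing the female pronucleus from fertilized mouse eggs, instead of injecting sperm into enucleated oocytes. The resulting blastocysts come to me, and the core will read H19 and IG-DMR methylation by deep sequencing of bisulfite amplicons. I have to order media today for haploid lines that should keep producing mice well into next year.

Does pronuclear removal change anything? I still get a lone paternal genome whose marks must survive months in a dish, so I expect the same requirements.

One medium would be convenient, but neither candidate does the whole job. Without serum, I won't get outgrowths I can passage. With permanent serum, both regions will slowly lose methylation, even under Src and GSK3 inhibition.

I'll therefore order two bases and put the same additions in each: CGP77675 at 1.5 µM, CHIR99021 at 3 µM, LIF at 1,000 U/mL and antibiotics. Zona-free embryos go onto feeders in fully supplemented DMEM with 15% fetal bovine serum. At the first or second passage, they move to serum-free N2B27, still on feeders, and never go back. Haploid sorts continue from there.

Deep sequencing will measure any loss precisely, but a good early result cannot promise stability. Few lines have been followed under this schedule, so I'll book late samples too, and send every expanded clone. Only those with high methylation at both loci go for injection.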